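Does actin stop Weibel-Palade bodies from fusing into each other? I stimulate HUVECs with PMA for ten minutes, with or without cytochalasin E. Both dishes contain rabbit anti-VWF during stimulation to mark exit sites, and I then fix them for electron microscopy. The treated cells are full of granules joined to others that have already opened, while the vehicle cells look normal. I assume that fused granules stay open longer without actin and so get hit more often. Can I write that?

Not yet. Cytochalasin E alone leaves fused granules open for minutes without increasing cumulative fusion, so persistence is not enough. The large rise, from roughly a tenth of events to about half, comes when it is combined with anti-VWF in the medium. The antibody traps cargo, which probably stalls clathrin-mediated retrieval and leaves fusion machinery on the granule, although that accumulation has not been shown directly. Your vehicle dish looks normal because antibody alone does little.

Run vehicle and drug, each with and without antibody during stimulation. Fix all four, then label external VWF with antibody and 10 nm gold, without permeabilising. In serial sections, score the fraction of fused granules whose membranes clearly touch another granule, remembering that contact is only a proxy for fusion.

Drug minus vehicle without antibody is the drug's own effect. Subtract that from the same difference with antibody to get the interaction. If the increase needs antibody, report it as a consequence of obstructed release, and drop the claim that actin selects fusion partners.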